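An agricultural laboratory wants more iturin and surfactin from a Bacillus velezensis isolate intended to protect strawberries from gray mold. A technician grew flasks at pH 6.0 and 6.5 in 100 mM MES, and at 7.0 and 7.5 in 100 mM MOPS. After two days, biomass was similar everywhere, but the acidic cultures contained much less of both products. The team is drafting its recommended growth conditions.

1. Does this isolate produce poorly at low pH?

The team cannot tell, because buffer and pH changed together. In the related B. subtilis, 100 mM MES can depress lipopeptide output severalfold. That evidence is slim and may not extend to B. velezensis, so a direct check is needed.

2. How should they separate the two explanations?

They should grow triplicates at pH 6.5 with 100 mM MES, 100 mM MOPS and no buffer. Normal growth with less product than the unbuffered control points to the buffer. If the buffers give different titers, pH-controlled cultures with and without MES will distinguish inhibition from drift. Until MES is cleared, they should screen with MOPS alone, avoid blends and accept somewhat looser pH control, especially at 6.0.

3. Is two days long enough?

It may not be, since surfactin can build up later and mycosubtilin, a relative of iturin, can peak and then decline. They should track pH, biomass and each product at 12-hour intervals through at least 72 hours, then recommend a pH and harvest time together.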